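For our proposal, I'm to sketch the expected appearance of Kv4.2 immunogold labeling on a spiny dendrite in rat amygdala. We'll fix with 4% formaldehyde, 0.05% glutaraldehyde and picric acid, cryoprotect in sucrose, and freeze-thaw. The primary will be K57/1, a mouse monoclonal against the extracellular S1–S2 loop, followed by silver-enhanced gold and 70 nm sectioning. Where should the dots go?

The easy way to draw this is to copy the immunogen's position from a topology cartoon. But a cartoon models the native protein, while a micrograph records label in processed tissue, and the two needn't agree on the side of the membrane. Observations with the same probe in similarly fixed material are the better guide.

Following the cartoon, I'd put dots in the extracellular space. My sketch would then become our standard for a successful run, and we'd be liable to reject good sections.

As it happens, K57/1 specifically labels the cytoplasmic side in rodent amygdala prepared this way. I couldn't have deduced that, and its cause is unknown. Its peroxidase product also lies inside dendrites, and it labels the protoplasmic face of replicas, so large grains and oblique cuts don't account for it. The evidence is qualitative, so I won't attach a percentage.

I'll draw the dots along the inner edge of the extrasynaptic membrane, on both shaft and spines. The loop stays outside, with its own symbol marked "predicted epitope", while the dots will be marked "expected label in fixed tissue". The legend will say that we'll confirm the side by scoring both sides of cross-sectioned membranes, with a C-terminal antibody run in parallel.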